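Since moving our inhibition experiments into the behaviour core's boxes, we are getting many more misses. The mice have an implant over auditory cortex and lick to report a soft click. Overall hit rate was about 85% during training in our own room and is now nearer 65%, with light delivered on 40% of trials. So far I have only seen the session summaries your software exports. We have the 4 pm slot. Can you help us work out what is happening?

First split the hit rate into light-on and light-off trials, because the inhibition may simply be working. If light-off performance is still 85%, a hit rate of 35% on the 40% of trials with light gives exactly your 65%. The summaries can't distinguish that from a general decline, so get the trial-by-trial records, with light state, outcome and lick times. The core staff should be able to help locate them.

If only light-on trials are down, the boxes are probably fine. Confirm the effect with opsin-free mice or light directed away from the brain, using a masking light to exclude distraction.

If light-off trials are down too, my first suspect is the sound. A soft click is easily masked by fans or neighbouring boxes, or weakened by a different speaker. Record the click and background at head position in both rooms with the same ultrasound-capable microphone, since ordinary sound meters miss much of what mice hear. Then quieten the box or recalibrate the click. A few louder clicks make a quick test, as good performance on those points to audibility.

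If loud clicks are missed too, or misses build up through the session, look at motivation. Check whether 4 pm differs from your training time, where it falls in their light cycle, and whether anyone gives water earlier. Keep watering consistent and after the session, and weigh 100 rewards to check the drop size. Also watch a few misses on video, since a misplaced spout or insensitive sensor can lose real licks. If performance is improving daily, they are probably just settling in.

If you can't get trial records, run tomorrow's session with the cords attached and the light off. A return to about 85% implicates the light. If it stays low, test in your old room at 4 pm to separate place from time, and get the baseline back above about 80% for two or three days before resuming inhibition.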